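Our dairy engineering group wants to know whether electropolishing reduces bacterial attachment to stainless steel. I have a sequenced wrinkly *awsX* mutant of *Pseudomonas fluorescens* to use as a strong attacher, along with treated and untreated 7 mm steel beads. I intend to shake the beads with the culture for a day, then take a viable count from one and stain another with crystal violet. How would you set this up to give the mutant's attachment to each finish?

Build the experiment around counting colony types in both the inoculum and the bead harvest. A sequenced wrinkly *wspF* clone of your species can yield roughly a third smooth colonies after a shaken overnight and a day with beads. The basis is bench observation of a single clone whose initial purity wasn't measured. Yours is a different mutant, so regard its purity as unknown until you plate it.

1. Start three overnights in 2 mL Queen's B medium, each with two 7 mm polystyrene beads, at 28°C and 150 rpm.
2. Sonicate for 10 seconds at 30% amplitude, then dilute and plate a sample of each.
3. Dilute each overnight 1:100 into two tubes of fresh medium, one with two treated steel beads and one with two untreated beads. Grow for 24 hours under the same conditions.
4. Vortex one bead per tube in phosphate-buffered saline for 2 minutes, dilute, and spread on half-strength T-soy agar.
5. Count smooth and wrinkly colonies from both stages.

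Don't rely on attachment to weed out smooth cells. In mixed *P. fluorescens* populations transferred daily on beads, smooth genotypes dominate. Also, crystal violet stains everyone's cells and matrix, so label the second bead's reading as whole-population biomass. Colony proportions cannot turn it into a value for the mutant.

Should smooth colonies appear, plate your stock beside overnights and bead harvests from three restreaked wrinkly colonies. Repurify the stock if it alone gives smooth colonies. If they return in the fresh lines, a shorter liquid preculture is the first thing to try, and you should sequence a few before describing them as suppressor mutants.

For the engineers, tabulate wrinkly and total colony-forming units separately, and use wrinkly units per bead to judge whether electropolishing reduces this mutant's attachment.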